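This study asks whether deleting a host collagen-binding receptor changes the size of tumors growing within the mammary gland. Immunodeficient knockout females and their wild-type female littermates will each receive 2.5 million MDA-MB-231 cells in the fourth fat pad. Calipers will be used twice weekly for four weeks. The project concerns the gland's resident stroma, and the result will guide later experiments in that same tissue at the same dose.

Most analysts would begin by comparing the two genotypes' fat pad growth curves, and that is the correct analysis here. A second implantation site is needed when the aim is to decide whether a host factor matters in general, or to recommend hosts for another location. The fat pad can conceal differences visible in the flank, and the reverse also occurs. This project asks about the mammary environment itself, so no flank result would alter its answer. We will proceed with the fat pad alone.

1. We will set group sizes from pilot variance and the smallest volume ratio of biological interest.
2. We will match ages, use a common cell preparation, randomize the order of implantation, and keep the person measuring tumors unaware of genotype.
3. We will calculate volume as length × width²/2. Failed engraftments and early removals will be listed by genotype, with reasons.
4. The primary comparison will be on day 21, brought forward if the pilot shows tumors passing roughly 500 mm³ sooner, since larger tumors tend to ulcerate and become necrotic.
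5. We will fit natural log volume to genotype, time and their interaction, with mouse as a random effect, and inspect the residuals.
6. We will exponentiate the genotype contrast on the primary day and report the knockout-to-wild-type ratio with its 95% confidence interval. Any histology will be analyzed with images nested within tumors.

An interval that excludes one will support an effect on growth in the gland. An interval lying wholly within our preset margin will indicate no important size difference there, while a wide interval spanning one will be called inconclusive. Each conclusion will name the line, site, dose and day to which it applies.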